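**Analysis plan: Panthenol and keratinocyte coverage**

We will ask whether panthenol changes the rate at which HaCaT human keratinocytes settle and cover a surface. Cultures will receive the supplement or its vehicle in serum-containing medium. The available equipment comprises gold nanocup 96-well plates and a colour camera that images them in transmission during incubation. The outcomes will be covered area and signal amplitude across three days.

**Surface and density.** These choices come first because the sensor registers only cell material adjacent to the gold. Relying on serum proteins and light seeding risks a signal too weak to compare. Our starting settings will be a coat of 100 µg/mL polyethyleneimine (PEI), whose positive charge promotes spreading, and 20,000 cells per well, since 10,000 or fewer can give sparse signals.

These settings derive from Caco-2 cells on one platform, and findings across laboratories are mixed. We will therefore check PEI against bare gold, poly-L-lysine and collagen IV, and titrate it from 0 to 1,000 µg/mL. If it helps, we will adopt the lowest concentration that saturates the signal with consistent replicates and healthy cells. We will also test densities above and below 20,000, scaled to well area.

**Acquisition.** The main run will follow these steps, with amounts adjusted by the pilot.

1. We will incubate all PEI wells and their blanks with 50 µL of sterile coating solution for two hours at 37°C.
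2. We will remove toxic unbound polymer with two sterile water washes.
3. We will equilibrate with warm medium containing panthenol or vehicle and record a cell-free baseline, since coating and medium each alter refractive index.
4. We will exchange this for 100 µL of matching medium carrying the cells.
5. We will acquire images every 15 minutes for 72 hours.

**Calculation.** Sucrose standards will identify the most responsive colour channel, which may be red. For every frame, corrected intensity will equal pixel intensity minus mean cell-free background. Area and amplitude curves will then be compared between treatments.

**Checks.** Coated blanks must remain flat. Any plateau will be checked by crystal violet staining and will not be taken as proof of tight junctions. Both treatments will also run in a few uncoated wells, because it is unknown whether PEI masks effects on attachment.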